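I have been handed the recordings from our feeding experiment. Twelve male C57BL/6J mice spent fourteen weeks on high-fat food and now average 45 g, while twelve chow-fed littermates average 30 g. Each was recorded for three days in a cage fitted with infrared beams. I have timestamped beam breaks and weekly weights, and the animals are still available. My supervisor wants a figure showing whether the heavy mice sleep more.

I should plot these recordings as locomotor activity and ask for EEG/EMG to answer the sleep question.

My first instinct was to call every 40 seconds or more without a beam break sleep. That works reasonably in healthy lean mice, but in obese mice it can erase a real excess of one to two hours a day, found notably in the dark phase. I would have guessed that sluggish animals would look sleepier, yet they can have clearly lower counts and still receive the same sleep score. Perhaps wider bodies trip beams with smaller movements, although that is untested.

Could I try 20, 30 and 50 seconds as a check? Those fail too, so four matching null results would give me no reassurance.

Here is what I need to do.

1. I will total each mouse's counts by light phase and in two-hour bins, then compare groups. The legend will say that these data cannot establish whether sleep differs.
2. I will arrange EEG/EMG in both groups. Telemetry with video tracking would also give me movement, though scoring sleep from video would need separate validation.
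3. I will keep weighing the mice, because tethers combined with sparse bedding and no nesting material can prevent normal high-fat weight gain.
4. If we want a proxy later, I will record it simultaneously with EEG in each group and phase. Each mouse's bias is proxy sleep minus EEG sleep. Mean obese bias minus mean lean bias must be small relative to the expected effect. Any tuned cutoff gets tested on other animals.
5. If we add recently switched mice, I will regress each outcome on current weight and percentage weight change, since diet can alter sleep without a matching change in activity.

The evidence is limited to males of this strain and lacks simultaneous EEG, so I have no correction factor to borrow.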